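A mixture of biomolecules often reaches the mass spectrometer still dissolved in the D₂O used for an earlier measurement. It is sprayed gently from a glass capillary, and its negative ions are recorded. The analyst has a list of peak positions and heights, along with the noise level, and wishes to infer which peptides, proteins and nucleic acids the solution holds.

Detection depends on a component's tallest peak. If its total intensity is I, that peak holds a fraction f, and the noise is n, then S/N = fI/n. Dividing the ions evenly among k adduct forms makes f equal to 1/k, so an abundant molecule can sink into noise.

D₂O appears to promote such splitting by sodium for negative peptide and protein ions. RNA, neutral polysaccharides and extremely acidic proteins largely escape, so the peak list misrepresents the mixture. The mechanism is unsettled and the evidence narrow, so test each system.

To isolate the solvent's contribution, hold concentration and emitter size fixed and compare H₂O with 10, 25, 50 and 90% D₂O, in replicate. Compute R = (S/N in H₂O)/(S/N in D₂O). Because isotope broadening affects either polarity, record both from one emitter without retuning. A much larger negative-mode R, accompanied by more adducts, indicates suppression.

Reducing adduction raises f, so 1 µm emitters, ammonium acetate or in-source activation should give partial rescue. Activation can dissociate complexes, and concentrations still require independent measurement.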